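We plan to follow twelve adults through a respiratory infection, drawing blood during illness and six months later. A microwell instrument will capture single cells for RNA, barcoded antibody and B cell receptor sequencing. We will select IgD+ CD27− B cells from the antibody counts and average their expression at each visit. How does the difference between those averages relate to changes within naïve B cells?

The gate here is drawn on sequenced antibody counts. In human blood, roughly 30% of such a gate can be memory cells, for unknown reasons. Results differ between labs, and fluorescence-sorted fractions appear much cleaner, so the share needs measuring.

Call that share f, and let N and M be a gene's mean linear-scale expression in the gated naïve and memory cells. The observed average is

Y = (1 − f)N + fM.

If neither cell type changes between visits, subtraction gives

ΔY = Δf × (M − N).

Because f can vary with disease, a difference can appear without any intrinsic change, even within one donor.

Reapplying IgD and CD27 cannot estimate f, since every selected cell already passes. Instead, record heavy-chain isotypes and mutation counts, with memory cells as positive controls, and combine these with RNA and protein to classify each cell. Light mutation alone is insufficient.

Consider extra CD20, CD21 and CD24 gates only if contamination is demonstrated. They lose cells, have only computational support and need not eliminate Δf. If f differs between visits, repeat the comparison in individually confirmed naïve cells before claiming an intrinsic change.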